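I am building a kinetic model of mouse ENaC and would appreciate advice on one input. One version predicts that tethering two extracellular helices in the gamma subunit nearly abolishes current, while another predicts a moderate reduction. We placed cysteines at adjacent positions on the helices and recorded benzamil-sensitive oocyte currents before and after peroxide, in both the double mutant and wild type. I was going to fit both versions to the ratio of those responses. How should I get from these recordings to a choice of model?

Secure that input before fitting. Peroxide can strongly inhibit through one unpaired engineered cysteine. Wild type cannot reveal this, so your ratio could favor the near-abolition model for the wrong reason. A short, dilute copper exposure may give you a cleaner value.

1. Make both single mutants, and put all four constructs through every treatment.
2. Apply 10 mM DTT alone for two to five minutes. A response unique to the double mutant suggests existing bonds, in which case reduce and wash before oxidizing.
3. On fresh oocytes, perfuse 1 µM copper sulfate for about 40 seconds. This is the key experiment, because it can link the pair without inhibiting the controls. Start with wild type and examine both singles, since the conditions have support from only one pair.
4. Wash, then apply 10 mM DTT for one minute. Accept a link if the change belongs to the double mutant, persists through washing and reverses with DTT.
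5. On other oocytes, apply 0.045% peroxide for three minutes, wash for one and apply DTT for two. A single mutant with a DTT-resistant loss beyond wild type's indicates that your original ratio includes a side reaction.
6. Calculate R as benzamil-sensitive current after treatment divided by that before. Without linking, you would expect R_expected = R_single1 × R_single2 / R_wildtype. Inhibition from linking is 1 − R_double / R_expected.
7. Fit to the value from the reagent that perturbs the controls least. The correction is approximate because side oxidation and linking compete for a thiol, so check any large correction against the other reagent.

Your input describes whole-cell current. Include the fractions linked before and after treatment in the fit, since silencing some channels can resemble partly inhibiting all of them. If those fractions are unknown, a moderate effect may not separate the models. Also avoid assuming disulfide geometry. Copper might bridge the thiols itself, and DTT would reverse that too by binding the metal.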